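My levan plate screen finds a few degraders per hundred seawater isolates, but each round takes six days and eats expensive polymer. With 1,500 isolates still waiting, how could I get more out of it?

I'd switch to growth in 96-well plates, using 150 µL of marine minimal medium with 0.2% levan as the sole carbon source. All 1,500 isolates fit in about 17 plates with controls and need roughly half a gram of polymer.

Pin them in together, with matching no-carbon and fructose plates and a known degrader on each. Keep them humid and read OD600 daily. Ethanol-precipitate the levan first if it contains free sugars.

Confirm only the hits on your usual agar or by TLC of spent medium. Growth screens miss degraders that need other nutrients, so retest isolates that also fail on fructose with a little yeast extract added. Without a plate reader, pin 24 to 48 isolates per agar plate and score before the halos merge.

On agar, count cloudy halos as candidates too, since partial digestion can make high-molecular-weight levan more turbid. Marine isolates may behave differently, so check melted halo plugs for oligosaccharides by TLC against distant agar.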